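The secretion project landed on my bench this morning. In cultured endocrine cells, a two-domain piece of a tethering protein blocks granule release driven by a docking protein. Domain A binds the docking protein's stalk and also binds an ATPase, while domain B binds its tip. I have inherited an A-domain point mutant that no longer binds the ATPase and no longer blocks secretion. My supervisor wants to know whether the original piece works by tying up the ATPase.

The obvious first move is to pull down full-length docking protein with the mutant and, if there is a band, call the mutation selective. But domain B could produce that band by holding the tip, even if A had lost the stalk. I need to see each attachment on its own.

First, I will test the original and mutant pieces against full-length, tipless and stalkless docking protein, checking that inputs are comparable. This deserves most of my effort. If the original binds the tipless version and the mutant does not, the mutation has cost me detectable stalk binding as well.

Second, I will do this with the two-domain constructs from the secretion assay. Domain A alone would be convenient, but its tolerance of the mutation might differ.

Third, I will disable tip binding in B. If secretion stays blocked, the tip contact is dispensable, and a full-length pull-down could be reporting an irrelevant interaction. That would not prove ATPase sequestration, because the stalk contact would remain.

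Fourth, I will shorten the inhibitor and measure docking protein binding, ATPase binding and secretion for every truncation. One that inhibits without the ATPase would count against simple titration. I cannot assume that everything that binds will inhibit.

Fifth, I will ask whether stalkless docking protein escapes the block, in a matched background where baseline secretion is still measurable. I will also follow an unrelated release pathway that uses the ATPase to look for general disruption. If I show escape only with a short truncation, the ATPase could still matter for the longer piece.

I will credit ATPase binding only if both attachments survive separately. If stalk binding disappears too, I will tell my supervisor that either loss, or both, could explain the restored secretion. These overexpression pull-downs will not establish affinity or direct contact, for which I would need purified proteins.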